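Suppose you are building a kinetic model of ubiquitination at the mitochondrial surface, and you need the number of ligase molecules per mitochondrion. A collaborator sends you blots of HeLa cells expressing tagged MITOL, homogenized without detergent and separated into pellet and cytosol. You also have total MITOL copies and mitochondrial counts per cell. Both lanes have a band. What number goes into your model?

Much of a cell's MITOL can leave the mitochondria during fractionation, even though it crosses the membrane four times. Scale by that pellet and your model may get too little enzyme. Ask for a repeat with 10 µM NMS-873 in cold lysis buffer, to inhibit p97, the suspected extractor. Have your collaborator clear nuclei, then spin at 3,000 and 100,000 × g. Include a vehicle sample, since we don't know how much the drug itself helps. Check the mitochondrial share against intact-cell images, and only then multiply by copies per cell and divide by mitochondrial count.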